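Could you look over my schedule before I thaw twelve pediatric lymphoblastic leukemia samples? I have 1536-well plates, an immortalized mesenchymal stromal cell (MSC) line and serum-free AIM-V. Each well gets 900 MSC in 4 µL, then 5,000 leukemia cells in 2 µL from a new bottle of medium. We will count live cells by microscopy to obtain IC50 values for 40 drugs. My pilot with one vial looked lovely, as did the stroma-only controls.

Change the medium in which you suspend the leukemia cells. In fresh medium they can pull a healthy monolayer into holes and mixed clumps, making counts and IC50 values unreliable. Your pilot cannot exclude this, because even vials from one patient differ, and stroma-only wells stay intact regardless.

Seed extra MSC dishes about six days before thawing. With three days to go, at roughly 70% confluence, rinse them with PBS and switch to AIM-V. The day before thawing, plate washed MSC directly in fresh AIM-V.

On the day, centrifuge the medium from the dishes and immediately suspend the leukemia cells in the undiluted supernatant at 2,500 cells/µL. Gently add 2 µL to the 4 µL already present, giving one third conditioned medium. Dose after 24 hours and image 72 hours later.

Look for holes before dosing and at readout, and repeat screens with strong detachment. The size of the benefit is uncertain. Drug responses appear unchanged, which you can check by running several samples in both media and comparing those whose layers hold.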